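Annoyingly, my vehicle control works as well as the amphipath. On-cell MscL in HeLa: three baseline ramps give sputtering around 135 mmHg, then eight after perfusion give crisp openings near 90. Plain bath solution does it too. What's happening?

My best bet is that the ramps themselves are changing the patch. Early ramps often give sputtering, partial MscL responses, which repetition converts to crisp, full ones at lower suction. The cytoskeleton probably resists stretch at first, then loosens so the bilayer feels more tension. Your treatment always comes later, so it gets the credit.

The other candidates are creep with time since sealing, and perfusion tugging the cell or excising the patch. To separate them, run eleven ramps on your usual schedule without perfusion, in four or five patches. If the shift persists, leave fresh patches untouched for the same period before ramping: a threshold near 135 implicates the ramps, and one near 90 implicates time. If the shift needs perfusion, move the inlet away and run it continuously at about 0.5 mL/min from before sealing.

For ramps or time, repeat identical ramps every 30 to 60 seconds until three consecutive full responses have thresholds within about 5%. Allow about ten ramps initially. Then apply vehicle, amphipath and washout, interleaving patches that get vehicle throughout. Your eight ramps near 90 suggest there is a usable plateau. Classify sweeps by waveform, blind to treatment and pressure, and compare only full responses, reporting partial ones and patches that never convert separately.

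If the amphipath then does nothing, try inside-out patches, since bath compounds reach an on-cell patch only indirectly. Their baseline should be near 90 if the cytoskeleton explains the shift. If the baseline won't settle, compare full responses from separate cells pretreated with amphipath or vehicle, using matched pipettes and ramp counts. Avoid relying on first ramps, because partial thresholds can hide a real difference in sensitivity.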